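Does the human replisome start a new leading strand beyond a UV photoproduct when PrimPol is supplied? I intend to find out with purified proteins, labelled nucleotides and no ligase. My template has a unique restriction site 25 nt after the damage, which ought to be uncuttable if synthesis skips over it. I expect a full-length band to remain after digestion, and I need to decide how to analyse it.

With budding yeast proteins and no ligase, some lagging-strand daughters survive a similar near cut. For human proteins that is a risk I need to check, since the band alone could exaggerate restart. I'll separate the survivors on a native gel and then in a denaturing dimension, looking for a stalled strand with a restart strand, and for Okazaki fragments that would betray lagging-strand daughters. Undamaged template and a reaction without replisome activation should each lack the stalled and restart strands. I'll use the one site and score re-priming from those strands.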